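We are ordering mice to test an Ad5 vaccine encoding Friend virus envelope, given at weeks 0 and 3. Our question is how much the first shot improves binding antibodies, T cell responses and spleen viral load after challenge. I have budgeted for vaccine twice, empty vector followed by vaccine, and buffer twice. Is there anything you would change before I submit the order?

Add a group that gets buffer at week 0 and vaccine at week 3, and make it your main reference. Empty Ad5 has effects of its own. Ordinarily it suppresses later antibody and CD8 responses, exaggerating the prime's value. Friend virus is an unexplained exception in which binding antibodies can increase even while CD8 priming is lost, so your design could understate the antibody benefit.

With dosing and route matched, take mean logs. Subtract the new group from the double-vaccine group for the total benefit, and from the empty-vector group for the vector effect. Give the latter two-sided tests and confidence intervals for each of your three readouts.

That check matters because the exception rests on small experiments in one strain, and laboratories report conflicting results. Better protection has been shown only with capsid display, so do not infer it from titers. Undetectable virus in two groups cannot show that they are equivalent.

Finally, confirm anti-vector seroconversion. Envelope has no known CD8 epitope, so a blank CD8 assay would not demonstrate suppression.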